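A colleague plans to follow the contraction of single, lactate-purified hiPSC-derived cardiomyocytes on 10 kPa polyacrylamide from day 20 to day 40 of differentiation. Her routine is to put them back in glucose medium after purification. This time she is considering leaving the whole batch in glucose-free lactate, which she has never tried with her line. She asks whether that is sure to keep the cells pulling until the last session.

No, although the idea is worth testing. Her usual routine can give larger, stronger cells at day 20 that then weaken and drop out sooner than cells left in lactate. Continued lactate can maintain force through day 40 in those that stay measurable. However, that is known for WTC-11 cells on patterned polyacrylamide, and results differ between labs.

The weak point in her plan is committing everything at once. She should split a batch between her glucose medium and glucose-free RPMI 1640 with glutamine, B27 and, to start, 4 mM sodium DL-lactate. She should revisit about 100 cells per medium on days 20, 30 and 40, pacing at 1 Hz. Stopping at the first session could select the wrong medium. Alongside force, she needs separate counts of detached and non-beating cells, plus a final live/dead stain. Even lactate can leave only about a third measurable.

Her working medium should stay in use meanwhile. She should switch only if lactate better preserves force and retention, and does so again in a second batch.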